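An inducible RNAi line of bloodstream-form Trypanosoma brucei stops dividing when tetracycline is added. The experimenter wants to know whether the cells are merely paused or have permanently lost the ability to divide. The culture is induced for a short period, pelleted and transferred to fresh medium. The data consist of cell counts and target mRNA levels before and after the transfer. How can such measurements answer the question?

The delay before regrowth reflects three processes: inducer falls below its active level, the target is replenished, and division restarts. Only the last two concern the biology of recovery.

If washing leaves a fraction f of the starting concentration C, the residue is fC. Suppose full arrest requires a concentration M. Starting at 500M, roughly where routine 1 µg/ml tetracycline can put you, even a 500-fold reduction leaves a fully arresting dose. Starting at M, the same wash leaves M/500. This argument predicts a risk, although failure at high doses has not been demonstrated.

You should therefore work at M, which demands an inducer that behaves consistently there. Choose doxycycline, beginning near 300 pg/ml, where recovery is possible despite its tight binding. Tetracycline requires around 2 ng/ml and reportedly fluctuates more, though that difference is unquantified.

For each clone, test roughly threefold steps from 0.03 to 3 ng/ml in medium with tetracycline-free serum, including uninduced and fully induced controls. Adopt the smallest dose that always matches full induction. Pulse for 12 hours, wash, and measure growth and mRNA for three days or longer.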